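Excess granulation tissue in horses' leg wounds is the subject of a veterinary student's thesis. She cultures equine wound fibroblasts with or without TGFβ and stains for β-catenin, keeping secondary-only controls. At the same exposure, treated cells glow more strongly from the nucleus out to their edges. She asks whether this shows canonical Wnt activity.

The cytoplasm has brightened along with the nucleus.

**1. Why does that matter?**

TGFβ can elevate fibroblast β-catenin generally, even its "active" form, without driving Wnt transcription.

**2. What should she measure?**

She should calculate each cell's nuclear:cytoplasmic ratio from background-subtracted means, comparing treatments within experiments. Activation, as with APC knockdown, should raise it. An unchanged or reduced ratio here means accumulation without nuclear enrichment.

**3. Will horse cells behave this way?**

That is uncertain, because the evidence is mainly human and laboratories differ. She should check AXIN2 expression alongside a positive control.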